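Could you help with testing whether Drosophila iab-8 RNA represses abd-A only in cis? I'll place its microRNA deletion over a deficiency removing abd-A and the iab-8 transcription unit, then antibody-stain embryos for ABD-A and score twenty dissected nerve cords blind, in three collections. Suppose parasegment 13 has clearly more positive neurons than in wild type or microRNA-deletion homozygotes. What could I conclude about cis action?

The first step is to count what each genotype contains. A microRNA-deletion homozygote has two abd-A copies, each beside an iab-8 unit that still produces the long RNA. The deletion over the deficiency has one abd-A copy, also beside a transcribed iab-8 unit. Neither genotype makes the iab-8 microRNA, so its loss can explain a difference from wild type but not the difference between these two.

If the remaining repression acts only in cis, for example by transcription running into abd-A, the surviving abd-A copy keeps its own repressor. The deficiency removes the other repressor together with its target. Strict cis action therefore predicts staining similar to the homozygote, or weaker because there is only one abd-A copy. It does not predict more positive neurons.

A diffusible repressor behaves differently, because the deficiency halves its supply. A twofold drop would matter if repression were near threshold, which is plausible once the microRNA's contribution has gone. Reduced dose could thus produce the whole result. It is not the only possibility, since the deficiency also disrupts homologue pairing and may remove other regulators, including Abd-B sequences, depending on its breakpoints.

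The extra neurons would therefore not demonstrate cis-only repression. They would, if anything, favour a dose-sensitive contribution in trans or another effect of the deficiency. A direct test needs a chromosome on which iab-8 transcription is stopped but abd-A is intact, placed over a homologue that still makes the long RNA. It should be compared with the reciprocal arrangement, in which the only detectable abd-A copy lies beside the working iab-8 unit, with long RNA and microRNA doses matched. Derepression only of the copy beside the interrupted unit would support cis action. Allele-specific nascent RNA detection or a tagged abd-A allele could distinguish the two copies within the same embryo.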